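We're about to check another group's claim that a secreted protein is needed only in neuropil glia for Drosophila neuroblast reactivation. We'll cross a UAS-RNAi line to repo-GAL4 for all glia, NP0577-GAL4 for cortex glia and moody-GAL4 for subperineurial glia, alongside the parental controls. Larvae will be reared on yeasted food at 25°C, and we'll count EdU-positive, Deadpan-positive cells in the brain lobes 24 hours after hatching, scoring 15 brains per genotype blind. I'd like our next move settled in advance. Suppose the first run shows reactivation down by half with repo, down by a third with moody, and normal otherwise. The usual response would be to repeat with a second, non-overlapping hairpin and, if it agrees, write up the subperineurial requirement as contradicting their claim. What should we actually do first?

A second hairpin tests whether the phenotype comes from the intended gene. The disagreement, though, is about which cells need that gene, so I need to know what else separates the moody knockdown from its controls.

An off-target effect remains possible, but the repo result is just what the other group would predict. Normal parental controls argue against either insertion causing the defect alone. Reactivation depends on feeding and age, but the food and timing are shared, and blind scoring limits bias. Fifteen brains leave some uncertainty in the effect size, so I wouldn't read much into a third versus a half. The normal cortex result makes a general effect of glial RNAi less likely, without locating the requirement.

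What remains is that the moody cross expresses the hairpin wherever that driver has been active, from embryogenesis onwards. I'm treating it as subperineurial, but nothing in this experiment shows that it spares neuropil glia at these stages. If it has some activity there, strong knockdown with repo and partial knockdown with moody could give exactly this pattern with their claim intact. I don't know that it does, but a second hairpin would use the same driver and could faithfully reproduce the same misreading. Adding a neuropil driver wouldn't settle it either, since both explanations allow a defect there.

Looking at the driver takes one cross and some staining. I'd want past as well as current activity, because embryonic knockdown could persist after GAL4 has switched off.

I'm fairly confident that the first move is to cross this moody-GAL4 stock to a nuclear lineage and current-expression reporter such as G-TRACE, and examine brains at hatching and 24 hours under the same rearing conditions, identifying neuropil glia by Repo staining and position. I'd go on to the second hairpin with this driver, and towards claiming a contradiction, only if those cells are unlabelled.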